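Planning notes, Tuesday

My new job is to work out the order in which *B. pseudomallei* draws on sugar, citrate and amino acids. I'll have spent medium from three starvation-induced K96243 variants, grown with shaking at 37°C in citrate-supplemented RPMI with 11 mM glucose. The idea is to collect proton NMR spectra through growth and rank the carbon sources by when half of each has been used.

What should count as "used"? If I go by the glucose peaks, I'll date sugar use too early. Somewhere around 30–90% of that glucose turns up in the medium as gluconate before disappearing again, even though K96243 has no glucose dehydrogenase annotated. That could change my whole order.

Luckily, gluconate is in the same spectra. For each variant and time, I'll add the two molar concentrations and subtract that total from the starting total. The sugar midpoint is when the total has halved. I can't borrow one variant's correction for another, since their gluconate levels may differ widely.

I should expect no clear drop in the total for the first five hours, and much of it may still be there at 16. Gluconate is gone by 30–60 hours, so sampling has to run that long. Its peak won't tell me when uptake starts, because I only see production minus removal.

I'll rank citrate and each amino acid against the combined curve, variant by variant, and call the result an order of net depletion.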